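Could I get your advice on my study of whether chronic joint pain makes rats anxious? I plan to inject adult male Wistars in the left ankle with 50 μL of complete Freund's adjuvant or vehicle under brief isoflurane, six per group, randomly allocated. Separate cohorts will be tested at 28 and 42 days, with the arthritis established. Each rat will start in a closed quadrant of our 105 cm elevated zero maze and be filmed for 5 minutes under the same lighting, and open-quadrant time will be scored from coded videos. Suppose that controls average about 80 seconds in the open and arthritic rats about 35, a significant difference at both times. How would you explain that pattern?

The main alternative to anxiety is that a sore ankle keeps a rat in the closed quadrant where it starts. A 105 cm maze has roughly 3 m of track, so the nearest opening is about 40 cm from the middle of that quadrant. Even at a hobbling 5 cm per second, reaching it takes about 8 of the 300 seconds available.

Slower walking also lengthens open and closed visits alike, reducing crossings much more than the share of time in the open. Controls spend about 27% of the test there. For a late start alone to cut 80 seconds to 35, arthritic rats would need to lose roughly 170 seconds. Extra resting in shelter could contribute, but it would have to occupy a similar period. That is unlikely to be the whole explanation in rats with three sound limbs and weeks to adapt their gait, unless they are generally unwell or arthritis has spread. The videos would reveal such immobility through first-entry latency and movement within the closed quadrants.

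Brief isoflurane will have cleared weeks earlier, and separate cohorts prevent familiarity with the maze from affecting the later test.

The likeliest explanation is therefore that chronic painful arthritis increases anxiety-like avoidance of exposed spaces, present by day 28 and still evident at day 42. Reporting closed-quadrant activity alongside the roughly 56% fall in open time would support that reading, particularly if arthritic rats approach the openings and then turn back.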